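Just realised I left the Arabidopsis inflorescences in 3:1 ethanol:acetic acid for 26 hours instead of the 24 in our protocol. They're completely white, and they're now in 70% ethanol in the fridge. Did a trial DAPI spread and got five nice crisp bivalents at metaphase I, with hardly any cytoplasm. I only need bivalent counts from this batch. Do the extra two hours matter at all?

No, the extra two hours don't matter. Fixation in 3:1 is forgiving, and anything from overnight to a couple of days is routine. White tissue is what you want, and five crisp bivalents with little cytoplasm show that the batch is good.

The rest will keep for months in 70% ethanol in the fridge if the tubes are tightly capped, so go ahead and count, using the same digestion and spreading conditions as in your trial.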